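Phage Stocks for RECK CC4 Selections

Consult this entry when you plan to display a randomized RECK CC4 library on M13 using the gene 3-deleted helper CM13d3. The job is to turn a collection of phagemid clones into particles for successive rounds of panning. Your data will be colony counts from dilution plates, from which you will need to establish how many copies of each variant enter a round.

Make these stocks by electroporation into DH5alpha that already contains CM13d3. Superinfecting F-positive cells with this helper leaves CC4 libraries several logs short of the titer reached by wild-type CC4 or empty vector, so a healthy control prep does not vouch for the library.

1. Build the library in TG1 with no helper, then extract the plasmid pool. This keeps cloning separate from phage production and supplies DNA for the transfer.
2. Electroporate the pool into DH5alpha carrying CM13d3. This is the step that restores parent-like yields, around 10^10 to 10^11 colony-forming units per mL. Keep to this pairing, because the absence of F pili may be only part of why it works.
3. Let the cells recover and plate a dilution to count transformants. Aim for three times the number of clones, which preserves about 95% of an evenly represented pool. Combine more electroporations for a large library, since overnight growth cannot replace variants lost here.
4. Shake overnight in a non-baffled flask at 32°C, with ampicillin at 50 µg/mL and kanamycin at 70 µg/mL. The two antibiotics maintain the phagemid and helper, respectively.
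5. Spin out the cells and titer the supernatant on TG1, selecting with ampicillin. An F-positive strain is needed for counting because the particles enter through its pili.
6. Multiply this titer by the panning volume and divide by the number of clones. Record the result as average copies per clone, since it tells you how well the library is covered.
7. Buffer and block the supernatant, then pan it directly. Concentration is unnecessary for tens of millions of clones, as 1.5 mL provides hundreds to thousands of copies apiece.
8. Infect TG1 with the selected particles to recover them, and purify their plasmids. Take that DNA back to step 2 so that the next round is also produced in helper-carrying DH5alpha.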